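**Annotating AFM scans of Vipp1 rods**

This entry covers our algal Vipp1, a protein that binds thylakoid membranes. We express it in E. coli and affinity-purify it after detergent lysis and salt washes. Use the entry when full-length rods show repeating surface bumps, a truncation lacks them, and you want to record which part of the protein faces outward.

A quick annotation could label bacterial lipid as a protein domain. Lipid may survive purification, repeat with its binding sites and disappear when they are deleted. Carryover is unconfirmed for our batches, so check it.

1. Extract every construct with chloroform and methanol, because their lipid loads may differ.
2. Include a buffer blank, lipid spike and standards to establish background, recovery and sensitivity.
3. Identify phospholipids and detergent by mass spectrometry, since either could form bumps.
4. Favor protein only if sensitive assays are negative and bumps stay domain-sized, because truncation alone cannot decide.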